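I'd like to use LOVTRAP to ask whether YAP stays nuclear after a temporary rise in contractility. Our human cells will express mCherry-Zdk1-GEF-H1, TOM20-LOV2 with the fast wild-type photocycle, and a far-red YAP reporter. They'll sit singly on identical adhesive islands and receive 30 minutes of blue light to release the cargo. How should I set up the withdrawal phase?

Crowding is the first thing people query with YAP, but single cells on identical islands remove that variable.

I would look instead at whether a process that begins promptly ever finishes. Each further requirement is another chance to fail, so early indicators promise too much. Malaria parasites can establish themselves in a hot mosquito's gut, for instance, and never arrive in its salivary glands.

Your fast photocycle is only the gut stage. Arrival means GEF-H1 bound to mitochondria again, and without it you could claim that YAP remembers a stimulus which is actually still present.

With this cargo, the plain anchor lets go well but rebinds inefficiently, probably because it aggregates. Rebuild it with moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2. Try lowering the light in three steps over 10 minutes, followed by 33 minutes of darkness. Only about half of cells are likely to recover even then, so record at least twice what you need. Score YAP persistence only in cells with confirmed recapture, and report how many failed.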